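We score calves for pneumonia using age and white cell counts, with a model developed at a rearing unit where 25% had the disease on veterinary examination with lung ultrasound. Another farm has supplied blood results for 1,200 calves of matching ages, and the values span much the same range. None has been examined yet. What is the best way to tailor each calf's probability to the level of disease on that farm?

Have a random sample examined and scanned, chosen without regard to scores. Roughly 100 calves establish prevalence π to ±10 percentage points, and 400 to ±5.

Estimating π from blood results alone is unreliable. Handling stress or other infections can shift white cell counts, and iterative estimates or error-rate corrections can magnify that shift into apparent pneumonia. The average score, meanwhile, is pulled towards 25%.

Add ln[π/(1 − π)] − ln(0.25/0.75) to every calf's log-odds, then verify calibration on examined animals, ideally a separate group, because correcting prevalence may not be enough.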